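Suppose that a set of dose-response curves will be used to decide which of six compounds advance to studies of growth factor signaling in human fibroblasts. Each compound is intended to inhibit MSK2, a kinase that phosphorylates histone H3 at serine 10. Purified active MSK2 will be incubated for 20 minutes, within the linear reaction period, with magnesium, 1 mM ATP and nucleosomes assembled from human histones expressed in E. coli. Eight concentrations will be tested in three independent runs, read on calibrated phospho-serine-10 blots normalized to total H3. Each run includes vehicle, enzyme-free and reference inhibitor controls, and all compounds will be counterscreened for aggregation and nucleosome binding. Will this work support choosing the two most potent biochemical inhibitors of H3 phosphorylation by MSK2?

Kinase potency is often measured on short peptides at low ATP, which can flatter compounds that later struggle in cells. For an ATP-competitive inhibitor, the IC50 equals the inhibition constant multiplied by one plus the ratio of ATP to its Km, so raising ATP can reorder compounds with different mechanisms. Your 1 mM is close to the cellular range, which means that competition is already reflected in the ranking. Staying within the linear period also keeps substrate depletion from compressing the differences.

The bacterial histones deserve a thought, because they lack the modifications found in fibroblast chromatin. That would matter if MSK2 needed a priming mark, but it can phosphorylate unmodified H3, and serine 10 lies on the tail extending from the nucleosome. The absence of marks actually helps the blot, since modifications at neighboring lysine 9 can interfere with some phospho-serine-10 antibodies. MSK2 also phosphorylates serine 28, but your readout is site-specific and every compound faces the same substrate.

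A compound could lower the signal without inhibiting the kinase specifically, either by binding the DNA or histones and hiding the tail, or by forming aggregates that trap enzyme. Your counterscreens address both. The enzyme-free control establishes background, while calibration and total H3 normalization guard against saturation and uneven loading.

That leaves resolution. Eight concentrations across three independent runs are ordinarily enough to separate IC50 values that differ severalfold, and the reference inhibitor will reveal drift between runs. If the second and third compounds overlap, the replicates will show it, and either would be a defensible choice. Permeability and selectivity may change which performs best in fibroblasts, but those are questions for the next stage and do not undermine a biochemical ranking.

Yes, I am confident that this design can support choosing the two most potent biochemical inhibitors of H3 phosphorylation by MSK2. Go ahead as planned.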